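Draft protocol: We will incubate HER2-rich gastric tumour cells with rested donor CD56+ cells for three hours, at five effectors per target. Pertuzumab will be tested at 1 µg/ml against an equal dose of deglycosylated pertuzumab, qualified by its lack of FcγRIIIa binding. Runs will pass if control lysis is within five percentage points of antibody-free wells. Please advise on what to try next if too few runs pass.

Comments: The acceptance rule assumes that a molecule inactive in a simplified test will be inactive in a living system. Partial function often survives such tests and becomes visible when material is plentiful. A phosphatase mutant, for example, can appear dead on artificial substrates while still acting on its natural partner, possibly because extra contacts compensate.

Here the binding test could miss weak Fc contacts acting together on a coated cell. The control would read high, and you might reject your most responsive donors.

Deglycosylation does not guarantee silence with primary cells. It shifts trastuzumab's curve roughly 200-fold, leaving about 40% of the parent's lysis at 1 µg/ml. Pertuzumab may behave similarly, so test that before replacing any cells.

1. Titrate both forms within each donor, tenfold from 0.0001 to 1,000 ng/ml, with antibody-free wells as baseline.
2. Add CD16 blockade at the top dose, which should remove excess killing that depends on this receptor.
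3. Check for glycosylated contaminant, down to below 0.5%.
4. Apply the acceptance rule only at doses where the control proves silent with your effectors.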